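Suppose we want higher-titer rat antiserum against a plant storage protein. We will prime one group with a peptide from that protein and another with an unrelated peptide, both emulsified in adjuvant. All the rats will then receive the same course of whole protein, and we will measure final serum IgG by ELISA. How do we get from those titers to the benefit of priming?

Both groups receive a peptide, so neither shows the titer without one. Write each group's mean log titer as a sum, where A is the result of priming adjuvant plus protein immunization, and t and c are the peptides' effects:

Test = A + t

Control = A + c

Test − Control = t − c

This difference equals t only if c is zero. Yet in mice immunized intranasally with protein, at least one unrelated priming peptide lowers titers about threefold. With c = −log 3 and t = 0, the difference is +log 3, so a useless peptide appears to triple the response.

Whether this happens with your peptide in rats is unknown, so you cannot substitute that value for c. You must measure A. Prime a third group with adjuvant alone and give it every protein dose. Then:

t = Test − Adjuvant

c = Control − Adjuvant

Estimate these differences and their confidence intervals by ANOVA on log titers. Report a clearly negative c as suppression. Credit priming with a gain only if the test rats exceed both other groups.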